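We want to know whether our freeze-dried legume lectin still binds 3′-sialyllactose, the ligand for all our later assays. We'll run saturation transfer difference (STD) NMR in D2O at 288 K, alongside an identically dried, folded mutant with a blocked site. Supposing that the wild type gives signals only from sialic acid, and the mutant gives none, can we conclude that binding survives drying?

The usual objection is nonspecific sticking, which a blank mutant spectrum would answer. More interesting is that two of your three residues would be invisible. A method that needs something besides contact will leave some contacts out, and STD needs resolved, nonexchangeable protons close to the protein. Galactose can thus be silent yet necessary, which misleads anyone who takes such a spectrum to mean that sialic acid suffices.

That could well be true of your lectin, but it does harm only when a conclusion rests on the missing signals. Yours rests on those present, and you are keeping the whole trisaccharide. Its sialic acid receives saturation because the molecule binds, whatever galactose contributes.

So yes. Run both proteins at 25–50 µM with 1–2 mM ligand and 2 s saturation. Given that result, report that the dried lectin retains site-specific binding to 3′-sialyllactose, and proceed with your assays.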